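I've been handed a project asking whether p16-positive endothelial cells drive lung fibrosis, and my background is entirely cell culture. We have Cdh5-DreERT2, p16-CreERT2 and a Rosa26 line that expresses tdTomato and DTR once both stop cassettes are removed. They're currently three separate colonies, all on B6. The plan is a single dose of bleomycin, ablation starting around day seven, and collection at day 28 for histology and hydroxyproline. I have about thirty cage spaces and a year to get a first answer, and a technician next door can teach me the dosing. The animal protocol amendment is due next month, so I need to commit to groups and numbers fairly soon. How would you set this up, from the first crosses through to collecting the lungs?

I'd breed triple heterozygotes in two generations, run a small pilot, then do one properly sized experiment. Both recombinases need tamoxifen, so give it after bleomycin, once p16 is induced, and before diphtheria toxin (DT).

1. In months 1 to 3, cross Cdh5-DreERT2 to p16-CreERT2 while expanding homozygous reporters. Keep p16 heterozygous, since knock-ins can disrupt the gene.
2. In months 4 to 6, cross double-positives to reporter homozygotes in six trios. A quarter of pups will be triple-positive, so expect to genotype about 200, in batches to fit your cages. Keep Dre-only pups (Cdh5-DreERT2 plus reporter) as controls. Dre leaves the whole endothelium behind one stop cassette, so any leak could let repeated DT add fibrosis and mask a benefit. Cre-only controls would miss this.
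3. Around month 7, pilot about twelve triple-positives aged 10 to 12 weeks. Try 1.5 to 2 U/kg bleomycin oropharyngeally in 50 µl, tamoxifen at 75 mg/kg on days 5 to 9, and DT at about 10 µg/kg twice weekly from day 10. Confirm that tdTomato cells are endothelial (ERG staining), disappear with DT and are rare without tamoxifen. If labelling is sparse, extend tamoxifen into the second week. Leak is uncertain in lung and may not show as tdTomato, so also run eight Dre-only mice through the schedule without bleomycin, half with DT and half with vehicle. Compare cell death and collagen, and shorten the DT course if it causes damage.
4. In months 8 to 11, run three bleomycin groups of 15: triple-positives with DT, triple-positives with vehicle, and Dre-only littermates with DT. Report that this last group doesn't match the p16 knock-in. Add six saline-instilled triple-positives with DT and six with vehicle. Give everyone tamoxifen, balance sexes and groups within batches, and refine numbers from the pilot.
5. On day 28, perfuse through the right ventricle, tie off and freeze the right lung for hydroxyproline, and inflate the left with 4% PFA at 25 cm of water. Report hydroxyproline per whole right lung and score trichrome sections blind.

Write dose ranges, repeat tamoxifen, 10 to 20% losses and humane endpoints into the amendment. Weigh daily and provide wet food, because tamoxifen overlaps peak bleomycin weight loss. Ablation will also hit p16-positive endothelium elsewhere, particularly liver sinusoids, so collect liver and watch for oedema.

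While the mice breed, practise instillation with dye and titrate your bleomycin lot in wild-types, since uneven dosing is the usual reason these experiments fail.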